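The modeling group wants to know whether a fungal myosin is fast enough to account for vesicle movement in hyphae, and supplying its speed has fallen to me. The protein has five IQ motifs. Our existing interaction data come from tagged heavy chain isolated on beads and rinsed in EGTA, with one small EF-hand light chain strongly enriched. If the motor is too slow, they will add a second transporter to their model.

Most people would load the motor with the enriched chain, add a surplus for safety, and time the filaments. I could send the modelers after an unnecessary transporter that way. Rinsed beads retain the most persistent partner, whereas calmodulin can vanish in EGTA despite being the main occupant of the active neck in EGTA. The surplus might even slow movement by competing for calmodulin's positions.

I need two checks before quoting a speed. One is to repeat the isolation side by side in 1 mM EGTA and 1 mM calcium, using heavy chain without its IQ region as background. The other, which I will do regardless, is to coexpress both candidates with the motor, purify with free calmodulin, and vary each chain in gliding assays, singly and in combination. Calmodulin should span zero to about 10 µM.

If calmodulin accelerates gliding and the other chain counteracts it, I will report the plateau in EGTA with only calmodulin added. I will also explain that reaching this speed does not prove which chains the motor carries in hyphae.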